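Mouse models can swap rank for soluble amyloid-β (Aβ) aggregates depending on how hard the brain extract is spun. At 18 months, mice carrying the Uppsala and Swedish APP mutations (tg-UppSwe) have much less total Aβ than Arctic-Swedish (tg-ArcSwe) or Swedish-only (tg-Swe) mice, mainly because they deposit little Aβ1-40. Yet they give the most aggregate ELISA signal in a 16,000 g supernatant, and the least after 100,000 g. Choosing tissue by total Aβ, or by a ranking from a different spin, can therefore leave you with a weaker source.

One possible, untested explanation is that homogenisation releases diffuse plaque material that pellets only at the higher speed. Alternatively, the Uppsala peptide may form large assemblies outside plaques. Diffuse plaques are therefore not an established guide to choosing other tissue.

First decide which fraction you need, and rely only on rankings obtained with a matching buffer, spin and antibody pair. A workable preparation is to bead-homogenise cerebrum at 1:5 tissue to Tris-buffered saline and spin for one hour at 16,000 g and 4 °C. Respin the supernatant at 100,000 g if you need the most soluble aggregates. Measure by ELISA with the antibody 3D6 for both capture and detection, or with the pair your experiment requires. Test the extract itself, because an antibody that barely stains plaques can still bind extracted aggregates.

To check candidates, extract several brains of each, then mix and split each 16,000 g supernatant. Spin half at 100,000 g and keep half cold in a matching tube. Assay both in dilution series, with wild-type brain as a blank. Choose the best-yielding tissue in the fraction you will use, treating differences within animal-to-animal scatter as ties. This shows how much signal sediments, but not where it comes from.

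If much of the signal sediments, do not describe it as small oligomers. As a precaution, mix the 16,000 g extract while dispensing and avoid further clarification. Always report the spin.

The reversal applies to these three lines at 18 months, with this extraction and the 3D6-only assay. In that assay, subsequent detergent extracts differ little between lines. Whether the reversal extends to other ages, models, human tissue or gentler homogenisation is not established. The usual high-burden lines remain right for total insoluble Aβ, insoluble Aβ1-40, or plaques that bind PiB or thioflavin.

Under these conditions, start with tg-UppSwe for maximum signal at 16,000 g, provided its mutant peptide suits your question. Choose tg-ArcSwe or tg-Swe for aggregates that must stay soluble at 100,000 g. For any other tissue or assay, run the check and choose by the signal in your intended fraction.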